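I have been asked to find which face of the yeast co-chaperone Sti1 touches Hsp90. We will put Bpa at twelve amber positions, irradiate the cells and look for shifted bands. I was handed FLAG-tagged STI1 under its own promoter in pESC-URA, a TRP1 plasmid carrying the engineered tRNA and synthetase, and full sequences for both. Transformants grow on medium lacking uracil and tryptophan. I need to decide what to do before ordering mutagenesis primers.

The step that counts is a small pilot that includes a known contact, and I can build it in this backbone as it stands. I would have stopped to repair pESC-LEU, because its marker fragment carries a leucine tRNA gene, starting 463 nucleotides before the LEU2 start codon, that is reported to greatly reduce Bpa incorporation. There I would delete the HpaI–SfoI segment first. But that gene comes along with LEU2, and my markers are URA3 and TRP1. There is nothing to remove.

So I will order the primers, make one amber change per construct and keep the parent as a control. I will grow the first few with and without 0.5 mM Bpa and compare full-length protein, since a strong band without Bpa would mean background readthrough. The known contact should give a shifted band only when the cells get both Bpa and 365 nm light. Once it does, I can finish the panel, remembering that Bpa reaches only about 3 angstroms.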